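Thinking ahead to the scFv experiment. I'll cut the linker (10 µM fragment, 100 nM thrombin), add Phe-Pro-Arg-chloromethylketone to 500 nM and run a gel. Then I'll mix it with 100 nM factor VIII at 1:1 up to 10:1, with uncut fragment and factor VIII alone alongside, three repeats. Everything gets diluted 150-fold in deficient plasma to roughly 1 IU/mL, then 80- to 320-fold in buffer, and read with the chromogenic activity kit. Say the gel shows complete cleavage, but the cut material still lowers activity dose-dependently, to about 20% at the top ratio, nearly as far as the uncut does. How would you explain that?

Carryover of the chloromethylketone deserves a calculation, because it would rise with fragment dose and could inhibit the kit's proteases. At the top ratio, 1 µM fragment represents a tenfold dilution of the digest, bringing at most 50 nM inhibitor. The subsequent 12,000- to 48,000-fold dilution leaves roughly 1 to 4 pM, even ignoring consumption and hydrolysis. That is far below the nanomolar enzyme levels in such an assay and cannot explain an 80% loss. The uncut fragment also inhibits without needing it.

Surviving thrombin could instead activate factor VIII during preincubation, after which activity would decay. However, a fivefold excess of this fast, irreversible inhibitor should leave essentially none, making that explanation unlikely too.

The more important point is what the gel measures. A denaturing gel shows that the linker is broken, but not that VH and VL have separated. The domains associate through a noncovalent interface, and the linker usually contributes little to antigen contact. At 10 µM in the digest and 0.1 to 1 µM during mixing, many such pairs remain together, and binding to factor VIII stabilises them further. A slowly dissociating complex can then survive dilution. A trace of uncut material is a poor alternative, since a few percent at 10:1 could occupy only a minority of the factor VIII and would shift the dose curve substantially.

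The likeliest explanation is that the cleaved fragment still binds and inhibits factor VIII as a noncovalent VH–VL pair, although one domain might be sufficient by itself. Cutting the linker therefore does not switch inhibition off. Testing separated VH and VL, alone and recombined, in binding and activity assays would distinguish these possibilities. If release by thrombin is the goal, the domain interface or antigen affinity will probably need weakening.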